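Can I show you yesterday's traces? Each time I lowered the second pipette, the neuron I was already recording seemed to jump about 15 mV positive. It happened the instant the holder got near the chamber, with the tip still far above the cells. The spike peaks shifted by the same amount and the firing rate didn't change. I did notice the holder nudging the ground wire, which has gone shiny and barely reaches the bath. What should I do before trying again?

Your ground is almost certainly the culprit. Shiny silver has lost its chloride coating, so nudging it shifts the reference potential, offsetting the whole trace without changing firing.

1. Sand the wire lightly, soak it in household bleach for 15 to 30 minutes until dull grey, and rinse well. Alternatively, fit an Ag/AgCl pellet.
2. Secure it clear of both holders, well submerged, with only chlorided silver touching the solution.
3. With an open pipette in the bath at zero current, lower the second holder. The baseline should stay within about 1 mV. If it still jumps, check the ground lead and connector.

Yesterday's spike times are usable, but don't trust the absolute voltages. Next time, check the offset after withdrawing from each cell to catch drift.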